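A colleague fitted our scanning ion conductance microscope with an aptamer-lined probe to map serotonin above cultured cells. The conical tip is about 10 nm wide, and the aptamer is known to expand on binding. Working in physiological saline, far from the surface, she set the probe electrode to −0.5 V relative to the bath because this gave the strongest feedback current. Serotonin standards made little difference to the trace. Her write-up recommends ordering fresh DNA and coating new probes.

This recording cannot tell us whether the probe works, because a good one could be just as flat at that voltage. When the layer expands, its charge is diluted and rectification weakens, which reduces the large negative-bias current. Ions are also thought to move more freely through the looser layer, which restores much of the loss. At positive bias, both changes increase the current.

Before replacing anything, she should rinse the probe, keep it retracted so that gap resistance plays no part, and sweep from −0.5 to +0.5 V in blank and in each standard. In the blank, r = log10(|I(+V)|/|I(−V)|) should be around −0.5 if the coating took. She should then plot percentage change from blank at +0.5 V. Serotonin ought to raise that current and move r toward zero, while leaving a scrambled-sequence probe unaffected.

The balance between the effects may differ with tip shape, so both polarities belong in the plot. If neither responds, it is time to check the coating and the opening, since a 20 nm tip can lose the signal.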